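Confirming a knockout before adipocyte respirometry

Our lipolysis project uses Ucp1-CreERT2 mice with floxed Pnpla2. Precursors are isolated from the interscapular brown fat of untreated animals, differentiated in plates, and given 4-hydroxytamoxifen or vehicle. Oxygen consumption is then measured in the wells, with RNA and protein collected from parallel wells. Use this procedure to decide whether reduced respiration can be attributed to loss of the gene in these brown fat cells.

Each respiration trace and qPCR value comes solely from cells in a well. In a mouse given tamoxifen, unsampled sites could also contribute: limited evidence shows that this driver can label a few choroid plexus cells despite unchanged hypothalamic and striatal mRNA. Whole-animal claims therefore warrant naming that site and surveying a reporter cross before selecting tissues. Here, induction and measurement both happen in culture, so routine validation is sufficient.

1. Confirm comparable differentiation, because Cre expression depends on Ucp1 promoter activity.
2. Treat Cre-negative cultures in parallel, because 4-hydroxytamoxifen can itself affect respiration.
3. Measure the deleted exon by qPCR against stable reference genes. Calculate 2^(−ΔΔCt) relative to vehicle to estimate the transcript remaining.
4. Check protein loss by immunoblot, since protein can outlast its message.
5. Normalize respiration to cell number and repeat with independent isolations, because wells from one preparation are not biological replicates.

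If the controls hold, attribute the effect to Pnpla2 loss in cultured brown adipocytes. This conclusion requires no organ survey or brain caveat.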